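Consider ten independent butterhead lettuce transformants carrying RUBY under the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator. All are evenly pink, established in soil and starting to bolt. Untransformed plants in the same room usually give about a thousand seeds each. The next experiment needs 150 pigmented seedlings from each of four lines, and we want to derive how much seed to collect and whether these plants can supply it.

Most people would simply self the plants, and here that is right. Selfed yield falls to about 0–50 seeds in deep red lettuce expressing RUBY from the lettuce ubiquitin promoter, apparently through male sterility. These pink plants carry the weaker Arabidopsis cassette, which usually preserves fertility.

With one insertion, half the eggs and half the pollen lack RUBY, so 1/2 × 1/2 = 1/4 of offspring are green. Obtaining 150 pigmented seedlings therefore takes about 150 ÷ (3/4) = 200 germinating seeds, well within an ordinary harvest. Self all ten and sow extra to cover chance and germination losses.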